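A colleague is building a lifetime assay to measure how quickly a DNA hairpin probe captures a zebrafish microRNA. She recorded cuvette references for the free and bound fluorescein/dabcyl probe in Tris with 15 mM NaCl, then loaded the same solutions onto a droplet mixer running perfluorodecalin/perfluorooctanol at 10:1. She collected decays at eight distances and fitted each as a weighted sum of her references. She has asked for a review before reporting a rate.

The run should be repeated at higher salt before a rate is reported. Her fit assumes that the probe decays identically in droplets and cuvettes. With this carrier, low salt can break that assumption, even for a hairpin whose cuvette decay ignores salt entirely. The fit may then count an interface effect as a change in binding. Its size and direction have to be measured, so there is no standard correction.

The essential change is to put 150 mM NaCl in every aqueous inlet, along with 25 mM Tris at pH 7.5 and 0.2 mM MgCl2. A suitable starting probe concentration is 1 µM.

She should then measure free probe and finished hybrid in both formats. Useful targets are amplitude fractions within about 0.03, hairpin lifetimes within 10–20%, a hybrid lifetime within about 3%, and a common fit with reduced chi-squared below 1.1. Any peptide introduced later needs the same comparison, a binding check and predilution against aggregation.

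The recommended salt level has a narrow basis and may not suit a DNA/RNA hybrid. If disagreement persists, she should increase NaCl in both formats until it disappears. If that fails, or low salt is indispensable, she should try a more effective passivating surfactant and repeat the validation. Equilibrated samples must also give constant decays across her eight distances.

She can then divide each distance by the measured droplet velocity and fit F = (1−α)F_start + αF_product, including convolution with the instrument response. The new references are held fixed, each with unit total amplitude, making α the bound fraction. The model requires probe conformers to equilibrate much faster than capture occurs.

Only after these checks should a passing pattern in the residuals suggest an intermediate. Its fraction β follows from F = (1−α−β)F_start + β exp(−t/τ) + αF_product, with τ common to every position. Longer stopped-flow measurements guard against mistaking a bright intermediate for the final hybrid.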